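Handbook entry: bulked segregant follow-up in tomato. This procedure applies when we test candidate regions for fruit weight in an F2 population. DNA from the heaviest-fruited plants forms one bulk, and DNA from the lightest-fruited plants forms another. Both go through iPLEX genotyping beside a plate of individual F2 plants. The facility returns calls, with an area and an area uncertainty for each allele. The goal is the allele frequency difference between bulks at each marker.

1. In every well, calculate x = area_A − uncertainty_A and y = area_B − uncertainty_B. Raw ratios count the small areas often given to absent alleles as real, smearing homozygotes inward. Subtraction can remove much of that smear with little effect on heterozygotes.

2. Mark assays missing if x + y falls below about 3, because little signal remains. Otherwise, raise negative values to zero.

3. Compute p = atan2(y, x)/(π/2) in radians to put all wells on one scale.

4. Plot sqrt(x² + y²) against p for individuals, both corrected and uncorrected. The evidence for subtraction is narrow, so confirm that our homozygotes tighten.

5. Average p within each marker's AA, AB and BB plants. Read bulk frequencies from straight segments connecting those averages to 0, 0.5 and 1, clamping at the ends. Always use all three, because a homozygote can average near 0.75 instead of 1. A heterozygote-only factor would leave the scale compressed and distort differences between bulks.

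6. Before reporting differences, check a bulk against its individually typed members, since subtraction could erase a faint real allele.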